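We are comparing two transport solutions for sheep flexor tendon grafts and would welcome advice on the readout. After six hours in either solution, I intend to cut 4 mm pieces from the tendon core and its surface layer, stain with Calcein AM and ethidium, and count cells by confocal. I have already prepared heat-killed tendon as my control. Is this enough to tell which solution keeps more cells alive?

Tendon core is densely packed collagen, much like the disc's outer annulus. There, calcein can overlook live cells despite fine cutting, while ethidium still works. Healthy annulus then appears a few percent viable, against about 90% following collagenase.

Heat-killed tissue cannot expose that error, so collect fresh core and surface pieces. Stain half directly and half after Collagenase P (1 mg/mL, 37°C, 1 hour). This recipe comes from bovine discs and needs validating in tendon. Digest if direct staining reads low, and compare solutions once both fresh regions exceed roughly 85%, with killed tissue near zero.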